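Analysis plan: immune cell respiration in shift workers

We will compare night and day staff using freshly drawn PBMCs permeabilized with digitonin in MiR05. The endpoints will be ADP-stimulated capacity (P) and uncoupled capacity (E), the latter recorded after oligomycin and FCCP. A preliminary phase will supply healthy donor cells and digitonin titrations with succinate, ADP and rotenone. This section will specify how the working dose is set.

Titrations will only bracket the dose, because the response is biphasic and limited evidence indicates that its peak overdoses PBMCs, driving E below P. Split healthy samples will undergo the complete assay at a candidate and a lower dose. We will examine absolute rates and flag E/P or P/E below 0.8. Digitonin will be decreased if that restores E or both rates, and more will be tried if P lags markedly. Should E lag markedly throughout, we will try at most 50 nM oligomycin and check for FCCP overshoot. We will adopt the dose giving the closest agreement with both rates high.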